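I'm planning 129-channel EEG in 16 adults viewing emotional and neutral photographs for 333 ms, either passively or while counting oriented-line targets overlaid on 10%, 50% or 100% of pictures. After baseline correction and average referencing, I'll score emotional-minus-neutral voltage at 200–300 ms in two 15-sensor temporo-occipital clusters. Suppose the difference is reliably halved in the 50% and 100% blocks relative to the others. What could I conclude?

The signal begins as extra visual cortical activity for emotional pictures, appearing at the scalp as the early posterior negativity. Counting could conceivably move that activity away from the clusters. However, the skull blurs cortical fields, and two 15-sensor clusters cover a broad area. Halving their signal would require a substantial change in source position or orientation, whereas the same pictures should engage much the same visual regions. Reduced gain is far likelier, and the full 129-channel maps can show whether the shape is preserved.

The lines add their own sensory and target responses, but these subtract out if equally distributed across picture categories. They could also obscure picture content, although simple obstruction should grow from 50% to 100% of trials, rather than giving the same halving in both.

Baseline correction and average referencing are identical linear operations across blocks, so they should not create a selective reduction. The scoring window ends before picture offset, excluding offset responses.

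The supported conclusion is that counting frequent targets attenuates early emotional discrimination, consistent with competition for visual attention, while counting rare targets has little detectable effect. This response is therefore not fully automatic. The result does not establish whether later emotional processing or felt emotion is also reduced.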